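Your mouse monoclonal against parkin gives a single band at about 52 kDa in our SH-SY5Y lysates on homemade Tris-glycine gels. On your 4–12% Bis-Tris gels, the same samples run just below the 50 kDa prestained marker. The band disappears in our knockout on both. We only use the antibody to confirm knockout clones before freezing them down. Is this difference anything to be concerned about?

No, that difference is nothing to worry about. A single band that disappears in the knockout on both gel systems is strong evidence that you are detecting parkin.

Apparent molecular weight often shifts by a few kilodaltons between Tris-glycine and Bis-Tris gels because they run at different pH with different buffer ions. Prestained markers are particularly affected, since the attached dye alters their mobility. Your ladder's datasheet may list separate apparent sizes for Tris-glycine, MOPS and MES, so use the values matching your buffer.

For confirming clones, either gel is fine. Run parental lysate alongside them, include a loading control, and take one longer exposure to catch residual parkin from a mixed clone. If you haven't already sequenced the edit, save a cell pellet for genotyping when you freeze them down, since a monoclonal can miss a truncated product lacking its epitope.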